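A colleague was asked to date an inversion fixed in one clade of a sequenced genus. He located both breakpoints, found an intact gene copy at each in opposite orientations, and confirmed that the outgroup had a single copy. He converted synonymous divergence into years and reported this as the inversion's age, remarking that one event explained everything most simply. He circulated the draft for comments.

First map the inversion's carriers onto a dated species tree. Its origin falls between their common ancestor and their split from the nearest noncarriers, although ancestral polymorphism can make it older. The draft needs this interval before any sequence clock.

The reported number dates the duplication. It also dates the inversion if repair of staggered breaks produced both. However, an inversion that breaks between existing tandem genes moves and flips one, leaving the same arrangement. The outgroup cannot decide the matter, since the tandem pair could have formed after it diverged. Simplicity cannot decide it either. Such breaks occur too readily to ignore, though their frequency is poorly known, and the error can be millions of years.

He should align both breakpoints with the uninverted region, including noncoding DNA. Shared intergenic sequence and truncated genes would support his reading, whereas his two intact genes suggest earlier duplication. Adjacent copies in a closer uninverted relative would be strong evidence against him. Unless the structure supports one event, he should report the interval and call his figure an approximate maximum.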